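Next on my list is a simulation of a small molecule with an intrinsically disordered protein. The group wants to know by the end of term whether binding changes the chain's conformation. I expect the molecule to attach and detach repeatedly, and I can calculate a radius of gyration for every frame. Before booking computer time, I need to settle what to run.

I need a control, and the unbound frames are an unsafe one. For a disordered androgen receptor fragment, they are more expanded than a separate ligand-free simulation, so bound frames look compacted. I can't presume either way whether my protein does this. Nor would equal mean sizes settle things, since a gain in compact helical conformations can hide beneath them. I'll book a second run without the molecule, matched in protocol and length, and compare my bound frames against it on a joint map of size and helicity.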